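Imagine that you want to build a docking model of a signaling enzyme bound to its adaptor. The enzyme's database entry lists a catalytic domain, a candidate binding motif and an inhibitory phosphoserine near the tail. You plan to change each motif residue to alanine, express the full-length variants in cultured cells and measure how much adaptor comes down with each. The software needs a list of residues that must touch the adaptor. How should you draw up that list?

A hasty list would turn every missing band into a contact, and could force the model onto the wrong surface. Overexpressed GEF-H1 S399A loses IKKε in HEK293T cells at least partly through increased inhibitory S886 phosphorylation, and adding S886A restores binding. Check your enzyme for the same behavior. Precipitate wild type, motif mutant, inhibitory-site alanine mutant and double together, measuring adaptor and that site's phosphorylation per unit of bait. Judge singles against wild type and the double against the inhibitory-site mutant. If binding returns even partly, leave that residue off your mandatory list.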